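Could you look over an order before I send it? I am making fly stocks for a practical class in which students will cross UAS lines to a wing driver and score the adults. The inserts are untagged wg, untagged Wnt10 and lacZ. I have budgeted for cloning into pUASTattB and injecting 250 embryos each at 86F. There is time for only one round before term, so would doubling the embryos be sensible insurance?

Switch all three inserts to an attB UAS backbone with gypsy insulators on both sides of the cassette, keeping one landing site. In pUASTattB, untagged Wg and Wnt10 can kill injected animals without Gal4, probably through hsp70 promoter leak. Extra embryos, less DNA or cooling may then recover nothing, whereas insulation can.

Support for this is limited, and some labs do get working Wg lines from the standard vector. Keep your 250 embryos, therefore, and compare survival with lacZ at each stage. If only the Wnt larvae or pupae die, redesign before reinjecting.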